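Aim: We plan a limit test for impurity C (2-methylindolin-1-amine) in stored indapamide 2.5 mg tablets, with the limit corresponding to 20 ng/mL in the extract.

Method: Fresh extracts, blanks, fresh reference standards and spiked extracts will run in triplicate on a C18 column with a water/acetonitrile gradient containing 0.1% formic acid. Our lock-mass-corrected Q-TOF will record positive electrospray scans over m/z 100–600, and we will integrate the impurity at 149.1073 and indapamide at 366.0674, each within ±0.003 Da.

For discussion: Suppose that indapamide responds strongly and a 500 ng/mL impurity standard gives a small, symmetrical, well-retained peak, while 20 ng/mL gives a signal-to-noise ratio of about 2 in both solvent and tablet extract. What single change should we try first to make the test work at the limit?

A signal-to-noise ratio of about 2 in both solvent and extract makes matrix suppression an unlikely cause, so more cleanup should gain us little. The symmetrical, well-retained peak argues against poor chromatography, and fresh standards make decomposition during storage unlikely. Indapamide's strong response and the lock mass suggest that the instrument is healthy and our extraction window is reasonable. What stands out is that even 500 ng/mL gives only a small peak.

Our value of 149.1073 is correct for the protonated impurity, but using it assumes that the molecule picks up a proton and reaches the detector intact. Impurity C is a small, electron-rich hydrazine with a weak bond between its nitrogens. Source conditions that suit indapamide could strip ammonia from it to give 132.0808, or an amino radical to give 133.0886. It could also oxidize at the electrospray tip, giving the radical cation at 148.0995 or an ion at 147.0917. Our narrow window would exclude all of these, so we may be integrating a minor survivor while most of the signal sits at another mass.

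We think that is more likely than not, though the structure alone cannot tell us which ion dominates. The impurity may simply ionize poorly, in which case derivatization could become worthwhile. A larger injection might also help, but it would load more drug while leaving the underlying loss untouched. Since we record full scans, we can test the choice of ion without preparing another sample, by subtracting the background from the spectrum under the 500 ng/mL peak and seeing which masses follow its profile.

The main risk in switching is selectivity. Indapamide contains the same methylindoline unit and can yield the same fragments, which accurate mass cannot distinguish. We would therefore need to confirm in the spiked extract that the impurity is resolved from the drug and its tail.

Our first change should be the ion we integrate. We should take the strongest impurity-derived ion in the 500 ng/mL spectrum and reprocess the existing 20 ng/mL runs and blanks at that mass.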